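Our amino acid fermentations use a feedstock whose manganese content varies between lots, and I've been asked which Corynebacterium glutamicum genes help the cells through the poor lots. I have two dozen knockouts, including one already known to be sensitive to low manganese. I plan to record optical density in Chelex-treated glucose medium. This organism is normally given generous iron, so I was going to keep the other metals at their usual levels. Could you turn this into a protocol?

Start by settling the iron level, because it may decide what you find. A supplement of only 1 µM can abolish a mutant's low-manganese phenotype. Support for this is narrow and comes from another species, so use your sensitive knockout to check.

Make a base with magnesium and calcium restored but no manganese, iron or zinc. Preculture that knockout and wild type in it overnight. Seed them at 1:100 into plain base, three single-metal additions at 1 µM, and a combined addition. If wild type hardly grows, titrate in the least supplement that gives measurable growth, and verify that the knockout still lags.

Run the other strains the same way. For every medium, divide each knockout's blank-subtracted, pre-plateau density by that of wild type. Advance those that fall short in the base and catch up with manganese, whatever iron does.

Multiple metals are limiting, so confirm that removing manganese importers aggravates each defect, using the importer-deficient parent as the reference. Then retest with your production carbon source and with oxidative stress, since either can change the phenotype. Your original recipe remains useful for asking which genes matter in iron-rich lots.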